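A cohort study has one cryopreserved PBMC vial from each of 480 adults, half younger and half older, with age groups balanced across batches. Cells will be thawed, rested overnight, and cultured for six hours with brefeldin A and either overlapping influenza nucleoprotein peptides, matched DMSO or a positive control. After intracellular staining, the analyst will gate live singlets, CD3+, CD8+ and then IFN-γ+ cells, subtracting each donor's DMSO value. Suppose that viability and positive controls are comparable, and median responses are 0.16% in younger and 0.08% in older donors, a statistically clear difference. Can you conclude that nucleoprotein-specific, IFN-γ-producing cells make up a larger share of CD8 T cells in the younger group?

The claim concerns the fraction of CD8 T cells that make IFN-γ in response to nucleoprotein, which is what the gating measures. The task is to see whether an artefact could produce a twofold age difference in that fraction.

Handling is the first candidate. Freezing and resting can alter responses, but age groups are balanced across batches, and comparable viability and positive controls argue against general damage to the older samples. Spontaneous cytokine production could vary with age, but each donor's DMSO subtraction accounts for it. Bystander activation is limited by the short culture and by brefeldin A, which blocks the cytokine secretion that would drive it.

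Counting error comes next. If, for illustration, 50,000 CD8 cells were acquired, the medians would correspond to 80 and 40 events above background. Individual values would be somewhat noisy, but with 240 donors per group that noise cannot plausibly explain the difference, and it is already reflected in the statistical comparison. One vial per donor is sufficient for the same reason. Overlapping peptides cover the whole protein, so detection is not tied to one HLA allele, and they need much less processing than intact antigen.

The remaining concerns are biological. Older donors may have expanded clones against other viruses that dilute the influenza response, different exposure histories, or nucleoprotein-specific cells that no longer make IFN-γ. Each could explain why the share is lower, but none would make it untrue. They would matter for a claim about absolute numbers, all antigen-specific cells or ageing as the cause, and the proposed statement makes none of those claims.

There is little risk that the difference is an artefact. The conclusion stands as worded: in this cohort, nucleoprotein-specific, IFN-γ-producing cells make up a larger share of CD8 T cells in younger adults, about twice as large at the median.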